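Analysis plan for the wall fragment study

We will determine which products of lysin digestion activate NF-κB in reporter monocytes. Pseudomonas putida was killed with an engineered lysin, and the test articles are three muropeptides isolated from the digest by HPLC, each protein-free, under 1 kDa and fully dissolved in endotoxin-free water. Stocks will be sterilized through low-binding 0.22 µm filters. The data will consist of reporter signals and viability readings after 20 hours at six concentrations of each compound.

We considered whether sterilization could bias the comparison. That concern applies to crude lysates and their supernatants, in which a cationic lysin may hold lipopolysaccharide, peptidoglycan and DNA in clumps too large for the membrane. Those samples need to be assayed unfiltered after a plate check for survivors. Our test articles are small, dissolved compounds that have been separated from the enzyme and the polymers, so there is nothing to form such clumps. We will filter the stocks as planned and will not add an unfiltered arm.

Each concentration will be run in triplicate, with vehicle and a known agonist on every plate. The primary outcome will be fold activation, defined as the mean signal for a test article divided by the mean for vehicle on that plate. We will plot this outcome against molar concentration and compare compounds at matched concentrations within the reporter's linear range. Concentrations that reduce viability will be flagged and left out of potency comparisons. A compound that stays at baseline, with healthy cells and a responding agonist control, will be reported as inactive over the range tested.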